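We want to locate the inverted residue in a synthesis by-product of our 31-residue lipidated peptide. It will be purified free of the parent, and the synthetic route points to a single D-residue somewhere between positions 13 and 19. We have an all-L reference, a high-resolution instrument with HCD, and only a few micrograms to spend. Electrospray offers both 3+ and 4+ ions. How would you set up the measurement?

Dilution of the signal by all-L parent is the usual concern, but your purification takes care of that.

The delicate part is selecting conditions for a comparison when only the control is plentiful. It is natural to optimise on the control until its signal looks complete. Yet that shows only that the molecule can be measured, and conditions that pass this test may still respond almost identically to the control and the unknown.

For you, that would mean choosing a precursor by its fragment ladder, perhaps favouring 3+ because less mobile protons ought to preserve stereochemical differences. In a peptide like yours, 3+ can supply the ladder and no site information, leaving you with neither an answer nor a sample. It is 4+ that reveals central sites. This is an unexplained observation from one peptide and instrument, but it is your best guide.

Isolate 4+ and begin at 20% normalised collision energy, collecting about twenty spectra each of by-product and reference. Match b and y ions within 10 ppm, keep fragment charges separate, and divide each intensity by the matched total. For every doubly charged y ion, subtract reference from sample and apply a t-test. If the strongest significant gain is at y(n), the cleavage follows residue 31 − n, and the D-residue is probably that residue or the one before. Report about three residues around those candidates, and confirm with a synthetic epimer if you can.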